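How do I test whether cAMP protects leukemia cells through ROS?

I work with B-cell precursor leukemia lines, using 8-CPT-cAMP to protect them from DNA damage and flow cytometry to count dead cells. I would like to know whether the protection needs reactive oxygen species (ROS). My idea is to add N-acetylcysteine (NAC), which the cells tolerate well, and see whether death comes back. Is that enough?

Best answer: No, because death can come back for the wrong reason. NAC and 8-CPT-cAMP are each tolerated, but together they drive these cells into apoptosis without any DNA damage, apparently independently of ROS scavenging. That looks just like lost protection.

Pretreat with 100 μM ascorbate for an hour instead, and confirm that it lowers ROS. First compare vehicle, agonist, scavenger and both together in undamaged cells. If the pair kills clearly more than either component, change the scavenger. A scavenger-only control misses this toxicity, and subtracting the background cannot repair the experiment.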